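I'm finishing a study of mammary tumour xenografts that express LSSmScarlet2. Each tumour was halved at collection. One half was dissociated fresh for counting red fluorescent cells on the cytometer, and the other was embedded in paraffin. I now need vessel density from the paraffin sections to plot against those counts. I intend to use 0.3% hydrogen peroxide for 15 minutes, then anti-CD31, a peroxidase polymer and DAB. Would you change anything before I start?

Your red cell counts come from native fluorescence in the fresh halves, while your vessel counts will come from a brown enzyme product in the embedded halves. A peroxide block, even at 0.3%, can destroy LSSmScarlet2 fluorescence, which is a problem when that fluorescence must be read from the treated sample afterwards. The cells you counted never meet the block, so go ahead unchanged. Dewax, retrieve the antigen, block and stain with your normal positive and no-primary controls, then plot vessels per unit area against each tumour's cytometry result.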